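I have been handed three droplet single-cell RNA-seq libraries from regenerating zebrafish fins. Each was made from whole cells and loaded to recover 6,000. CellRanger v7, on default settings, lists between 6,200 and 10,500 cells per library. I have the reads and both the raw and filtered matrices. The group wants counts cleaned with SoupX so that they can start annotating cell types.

Every droplet collects free RNA from the suspension, so even empty ones yield counts, and automatic calling sometimes accepts thousands of them. SoupX judges contamination from markers appearing in clusters that should lack them. Empties look almost wholly contaminated, so they could multiply the estimate and make me strip real expression. I therefore can't simply pass along 10,500 calls from a loading meant to give 6,000.

First I'll plot histograms of log UMIs per called barcode. Wherever surplus calls come with a separate low peak, I'll rerun `cellranger count` with `--force-cells=7200`, taking 20% extra as a starting guess. Some of that peak should survive. If none does, I may be cutting good cells and must go higher.

Then I'll set a threshold at each library's own trough, cluster provisionally, and drop the barcodes beneath it unless they have distinctive markers. After reclustering, SoupX gets the retained counts, clusters and full raw matrix. Before running `adjustCounts`, I want `autoEstCont` to hold steady across nearby caps. Anything far above 10% sends me back to the calls.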